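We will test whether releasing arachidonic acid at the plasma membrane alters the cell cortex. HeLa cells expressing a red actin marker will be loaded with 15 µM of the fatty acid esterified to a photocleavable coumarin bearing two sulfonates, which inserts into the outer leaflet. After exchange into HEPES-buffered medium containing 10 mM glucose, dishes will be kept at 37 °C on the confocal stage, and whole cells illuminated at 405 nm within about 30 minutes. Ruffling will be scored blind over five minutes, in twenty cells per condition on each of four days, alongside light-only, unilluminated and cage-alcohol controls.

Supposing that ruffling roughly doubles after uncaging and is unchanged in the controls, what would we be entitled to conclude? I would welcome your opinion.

My first question is where the lipid sits when the light arrives. Two sulfonates should stop it flipping across the bilayer, but they cannot stop endocytosis, and half an hour at 37 °C will put some into vesicles. Whole-cell illumination would uncage that portion too. To overturn the interpretation, though, the vesicular pool would have to hold much of the probe or be disproportionately potent. With membrane recycling continually returning lipid to the surface, I would expect it to remain a minority, and the surface pool lies directly beside the responding cortex. A coumarin image from a spare dish at 30 minutes would show the split.

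I also wonder whether violet light or the photoproduct could provoke ruffling. Either would need to produce a doubling, yet light alone and the cage alcohol do nothing, and the unilluminated cells clear the intact probe. Photochemistry peculiar to the membrane-bound dye is not strictly excluded, but it is a less likely explanation than the release of a known signalling lipid.

So I would conclude that photoreleasing arachidonic acid, predominantly at the plasma membrane, is sufficient to roughly double ruffling in HeLa cells within five minutes under these conditions. That identifies where it was delivered. Because the freed acid can cross the bilayer, spread and be metabolised, I would leave open where its target lies and whether the acid itself or a metabolite acts.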